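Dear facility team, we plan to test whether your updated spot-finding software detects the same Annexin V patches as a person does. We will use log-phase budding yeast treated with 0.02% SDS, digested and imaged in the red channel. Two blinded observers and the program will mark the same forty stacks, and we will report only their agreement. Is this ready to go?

Counting by one stain always makes me pause, because a marker can label structures besides those it is known for. In yeast, Annexin V binds at bud scars even without treatment, so calling every patch a wound overstates damage. A wounding assay therefore needs Calcofluor white, to exclude chitin rings while keeping chitin spots.

That mistake arises only when a patch is given a biological meaning, however, and you are reporting agreement on identical images. Some patches will probably be scars, but each is equally there for the observers and the program to find.

Go ahead with the red channel alone. Fix the detection settings beforehand, match marks by position, and report missed and extra detections alongside the agreement between your observers.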